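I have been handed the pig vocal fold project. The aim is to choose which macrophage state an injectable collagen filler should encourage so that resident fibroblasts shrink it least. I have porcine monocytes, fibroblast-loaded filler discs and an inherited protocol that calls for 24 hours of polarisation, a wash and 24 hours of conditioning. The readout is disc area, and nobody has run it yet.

I should sample before that wash and reconstruct what I find. If pig M1 cells release their characteristic cytokines early, the inherited protocol would discard them, and I might wrongly report that any state will do. Using the pre-wash liquid alone would leave me unable to separate secretions from the inducers.

Support for this comes from a human cell line, so I need my own timing data. I will take both collections from three pigs and measure TNF-α, IL-1β, IL-18, IL-6, IL-8, IL-12, MCP-1, TGF-β and the inducing cytokines. If the profiles converge after washing, I will blend recombinant factors at the mean pre-wash levels, minus inducers.

How will I know a blend is adequate? I will add back inducers that have spent a day in the incubator without cells, and see whether shrinkage over 72 hours tracks the pre-wash liquid. I also need inducer-only and untreated discs, all at the same low serum.

Only after that agreement will I compare blends alone, remembering that they leave out lipids, vesicles and unmeasured proteins.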